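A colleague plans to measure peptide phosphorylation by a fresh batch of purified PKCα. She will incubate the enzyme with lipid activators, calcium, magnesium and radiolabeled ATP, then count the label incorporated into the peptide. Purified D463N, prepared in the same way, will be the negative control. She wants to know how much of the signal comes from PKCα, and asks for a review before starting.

The choice of inactive mutant matters when a failed rescue in cells is used to argue that a function needs catalysis. D463N and D463H are regulated differently in cells, so one mutant's failure may reflect the loss of something else. Results on this differ between labs, and anyone making that argument should check two substitutions against wild type at matched levels in their own system.

Here, the mutant only supplies the background for a reaction with purified enzyme. Its job is to leave the peptide unphosphorylated, and neither substitution retains detectable activity. Weak ATP binding does not interfere with that job, so one mutant is enough. She can work as usual.

1. Purify wild type and D463N by the same procedure. Measure their concentrations and inspect them on a gel so that equal amounts go into the assay.
2. Prepare one mix of buffer, peptide, lipids, calcium and magnesium. Divide it among replicate tubes for wild type, D463N and no enzyme.
3. Prepare matching tubes without peptide to reveal label incorporated into the enzyme preparation itself.
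4. Bring all tubes to the same temperature and start the reactions with labeled ATP.
5. Stop samples at several early times, separate the peptide from free ATP, and count the incorporated label.
6. Subtract the corresponding no-peptide counts, convert to moles of phosphate using the ATP's specific radioactivity, and fit slopes over the linear range.
7. Subtract the D463N rate from the wild-type rate, and divide by the amount of enzyme to obtain specific activity.

The mutant's signal should lie near the no-enzyme blank. A substantial peptide-dependent signal above that blank would suggest a contaminating kinase, which is what this control is there to reveal.

The plan is sound, and she should go ahead with D463N as her only inactive control.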